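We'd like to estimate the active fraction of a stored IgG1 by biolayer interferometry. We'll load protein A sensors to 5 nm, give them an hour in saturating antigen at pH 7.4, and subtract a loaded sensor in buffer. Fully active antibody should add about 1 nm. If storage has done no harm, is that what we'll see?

You are comparing a final signal with the amount deposited before a long soak. Whenever material can detach in between, its absence can masquerade as destruction. Histologists face this when an aerogel implant section washes off its slide and appears to have been resorbed.

For you, an uncorrected loss of a tenth of the antibody would remove 0.5 nm, so a perfect batch would look half dead.

You may see the full response, but some antibodies leave protein A faster with antigen bound, and your buffer sensor would miss that. First follow equal loads in saturating antigen, unrelated protein and buffer for up to two hours, looking for a raw decline that is faster only with antigen. If it appears, use covalent coupling on amine-reactive sensors, comparing stored and fresh antibody there, since coupling can itself cost activity.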